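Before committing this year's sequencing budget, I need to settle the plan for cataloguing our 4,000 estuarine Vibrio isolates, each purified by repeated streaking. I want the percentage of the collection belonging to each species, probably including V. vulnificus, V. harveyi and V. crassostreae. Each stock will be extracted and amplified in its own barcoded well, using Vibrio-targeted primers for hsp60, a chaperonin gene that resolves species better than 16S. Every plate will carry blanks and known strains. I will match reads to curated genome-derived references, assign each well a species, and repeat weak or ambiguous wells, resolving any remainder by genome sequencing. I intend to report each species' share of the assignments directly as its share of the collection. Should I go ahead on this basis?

The quantity wanted is the fraction of 4,000 isolates belonging to each species, so the test is whether any step can lose an isolate, count it twice or change its name.

Each isolate begins as a repeatedly streaked stock. Isolation will have favored vibrios that grow well on the chosen medium, which would matter for a claim about the estuary. The claim here concerns the collection itself, so that objection falls away. Mixed stocks should be uncommon after purification, and a substantial mixture would appear as an ambiguous well.

Extraction and amplification come next. Species may differ in DNA yield and in how well their hsp60 matches the primers. In a pooled template, those differences would distort the percentages. Here each template is amplified alone, and a well yielding five hundred reads counts once, exactly like a well yielding fifty thousand. A severe mismatch could silence a whole species, but its wells would remain visible as failures, be repeated and finally go to genome sequencing. They therefore stay in the denominator.

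Stray DNA or misassigned barcodes could add foreign reads. These would be a small minority beside the product of a pure culture, and could dominate only where amplification was poor, which already triggers a repeat. Blanks would expose widespread contamination, and known strains would expose plate or barcode mix-ups.

The reads then receive a name. V. harveyi and V. crassostreae are both known to have very close relatives, and vibrios do recombine, so a single gene could occasionally give a confident wrong answer. However, hsp60 generally separates these species, genome-derived references avoid most database mislabeling, and close calls go to genome sequencing. What remains is a small risk among sister species, with nothing stated to suggest that it would materially move the totals.

Every stock thus ends as one assignment, regardless of how efficiently it amplified. Confidence in the design is high. The work should go ahead as written, with each species' share of the assignments reported directly as its share of the collection.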